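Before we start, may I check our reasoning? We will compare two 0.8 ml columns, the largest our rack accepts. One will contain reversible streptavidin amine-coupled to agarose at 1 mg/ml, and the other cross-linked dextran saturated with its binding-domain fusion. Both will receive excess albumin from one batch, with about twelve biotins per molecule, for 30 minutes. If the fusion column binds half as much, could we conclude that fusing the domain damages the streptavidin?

Uneven biotinylation can spoil such comparisons, but using a single batch removes that worry. The difficulty is that you would be judging individual molecules from a total per volume, when one kind carries extra bulk. Bulky attachments probably cover more of a support, leaving space for fewer molecules. The total can then fall even though every molecule works better.

Here the dextran-binding domain supplies the bulk. Expect the dextran to be full at around 5 nmol of tetramer per ml, while your agarose carries around 15. Half the binding from a third as many tetramers would mean that each fused tetramer does about 50% more. You would be calling the more efficient protein damaged, and might spend months redesigning a sound construct.

So expect amine coupling to win about twofold per ml, and separate the two factors behind that. Measure the ligand retained on each resin and convert it to nmol per ml of settled bed. Use the whole fusion's mass, because milligrams flatter the heavier protein. Then find bound albumin by subtracting flow-through and washes from input, and divide its moles by the moles of tetramer. That ratio should be near 1.5 for the fusion and 1 for the coupled protein. Use it to judge the construct, and use the ratio multiplied by density to choose the resin for your rack.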